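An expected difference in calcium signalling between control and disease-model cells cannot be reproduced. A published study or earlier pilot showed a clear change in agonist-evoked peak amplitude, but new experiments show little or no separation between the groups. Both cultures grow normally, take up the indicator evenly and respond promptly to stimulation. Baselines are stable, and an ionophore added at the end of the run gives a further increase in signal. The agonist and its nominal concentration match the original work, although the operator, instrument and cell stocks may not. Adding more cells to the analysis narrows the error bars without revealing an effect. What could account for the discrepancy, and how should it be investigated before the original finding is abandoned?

The likeliest explanations are a change in cell state or an agonist dose that now drives both groups to their maximum. The ionophore response argues against dye saturation, but the receptor pathway can still be saturated.

1. Culture history can erase a phenotype without affecting growth. Thaw early-passage stocks, confirm genotype and mycoplasma status, and match the original medium, serum, density and time since feeding.
2. The same nominal dose may act differently with another agonist batch, delivery method or receptor level. Test fresh agonist at six to eight half-log concentrations, then compare groups near the control EC50.
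3. Acquisition or analysis may hide the difference. Sample at 2 Hz or faster, subtract background, match temperature and dye loading, and score responder fraction separately from amplitude.
4. The original effect may be overestimated, particularly if cells were counted as independent replicates. Reanalyse it by culture, since extra cells do not add biological replication.

Start with the concentration-response curves and run the old and new recordings through one analysis. If neither reveals separation, compare original and current stocks side by side, in both media if these differ. Match the recording bath too: in immortalized astrocytes, a few minutes without serum can raise ATP-evoked APOE3 peaks to APOE4 levels. This may not apply to other cells, but if the original bath contained serum, test with and without it.

Finish with a blinded replication, powered on independent cultures and ideally including a second clone or donor. If its confidence interval excludes a meaningful effect, report the finding as not reproduced under those conditions.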